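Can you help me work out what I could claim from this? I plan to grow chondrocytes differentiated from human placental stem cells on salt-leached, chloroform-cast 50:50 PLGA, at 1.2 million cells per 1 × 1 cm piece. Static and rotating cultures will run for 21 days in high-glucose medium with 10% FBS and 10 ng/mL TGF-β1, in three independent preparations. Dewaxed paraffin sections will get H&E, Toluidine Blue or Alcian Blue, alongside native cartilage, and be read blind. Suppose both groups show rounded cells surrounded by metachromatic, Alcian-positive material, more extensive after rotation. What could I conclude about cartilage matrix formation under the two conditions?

The telling detail is the metachromasia around the cells. Toluidine Blue shifts from blue to purple when its molecules stack on closely spaced negative charges, such as those along sulfated glycosaminoglycans.

Could leftover PLGA imitate that? It gains carboxyl end groups as it hydrolyses, so it might pick up a little cationic dye. However, it has no sulfate and nothing like the charge density of a proteoglycan, and much of it is lost during three weeks of culture followed by xylene clearing and dewaxing. Any remnants would follow the outlines of the pore walls. They would not plausibly form metachromatic, Alcian-positive material surrounding rounded cells, so the scaffold does not explain your pattern.

You could conclude that the cells adopted a chondrocyte-like shape and deposited glycosaminoglycan-rich, cartilage-like matrix under both conditions, and that deposition was more extensive with rotation. Blind reading and native cartilage as a staining reference support that comparison, particularly if the direction holds in all three preparations. Treat the preparation as the replicate when you report it. These stains describe proteoglycan distribution, so calling the tissue hyaline cartilage would require collagen typing as well.

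A fair sentence for the paper would be: "Placental stem cell-derived chondrocytes formed glycosaminoglycan-rich, cartilage-like matrix on PLGA in both static and rotating culture, with histologically more extensive deposition after 21 days of rotation."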